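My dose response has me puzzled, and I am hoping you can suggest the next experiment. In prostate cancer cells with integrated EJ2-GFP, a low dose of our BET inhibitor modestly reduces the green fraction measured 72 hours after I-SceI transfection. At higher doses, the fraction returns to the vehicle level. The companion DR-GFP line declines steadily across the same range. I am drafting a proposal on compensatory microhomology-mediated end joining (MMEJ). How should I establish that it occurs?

Each point on your curve counts cells that turned green after I-SceI cutting together with cells that turned green for any other reason. If higher doses suppress repair while increasing nuclease-independent fluorescence, the total can rebound with no compensation at all. Normalizing for transfection leaves that distortion intact. The evidence for such background comes from very few settings, so test for it directly.

1. Repeat the whole dose range, including vehicle, with and without I-SceI in both lines for 72 hours. This matters more than anything else in the plan.

2. Plot the curves without nuclease first. If they are flat, your original comparison is sound and compensation is worth exploring. If they climb appreciably against the induced signal, flag those doses as confounded. Subtracting curves cannot settle things, because the contributions might not be additive.

3. Reassess flagged doses with non-replicating plasmids linearized before transfection. Use distinct colors for MMEJ, homologous recombination, non-homologous end joining, and delivery. Prefer an MMEJ design with 6-base microhomologies recessed by 10 bases.

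4. Add drug about two hours ahead, transfect, and collect cytometry data after 24 hours. Make sure cell cycle distribution holds steady.

5. At every dose, include parallel intact reporters to cancel effects on expression. Define F as the reporter's positive count times mean intensity over the delivery marker's positive count times mean intensity. Plot 100 × F(cut)/F(intact) against dose, alongside vehicle.

6. Validate with polymerase theta depletion, which should lower MMEJ, and DNA-PKcs inhibition, which should nearly remove non-homologous end joining and increase the other pathways. Neither substitutes for step 1.

If background climbs while plasmid MMEJ falls, rewrite the proposal around possible masked inhibition. Keep that claim qualified, since a one-day assay without native chromatin or replication cannot prove what happens at chromosomal breaks.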